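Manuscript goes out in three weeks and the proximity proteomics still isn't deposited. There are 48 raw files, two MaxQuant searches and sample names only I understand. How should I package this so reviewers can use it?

Deposit everything as one private PRIDE dataset, and start this week, since upload and validation can take several days. MaxQuant output normally goes in as a "partial" submission, which still gets a PXD accession and suits most journals.

- Make a sample sheet with one row per raw file, giving bait, control status, treatment, replicate, batch, search and manuscript figure. SDRF is the preferred format. Keep the existing filenames, because renaming breaks their link to the searches.
- Upload all 48 raw files once, even if both searches use them.
- Zip each search separately under a descriptive name, with its txt folder, mqpar.xml and exact FASTA, including any custom entries.
- Add a short README explaining why there are two searches, the MaxQuant version, and the filtering, normalization, imputation and statistics behind the final tables. Include those tables and any scripts.

Use the PRIDE Submission Tool, with your sample preparation and analysis methods ready to paste in. If Aspera is blocked on your network, switch to FTP. MassIVE is an equally good home if your lab already uses it.

Before uploading, ask a colleague to trace one figure back to its raw files using only your sheet. Then put the accession and reviewer access details in the manuscript, and test them in a private browser window.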